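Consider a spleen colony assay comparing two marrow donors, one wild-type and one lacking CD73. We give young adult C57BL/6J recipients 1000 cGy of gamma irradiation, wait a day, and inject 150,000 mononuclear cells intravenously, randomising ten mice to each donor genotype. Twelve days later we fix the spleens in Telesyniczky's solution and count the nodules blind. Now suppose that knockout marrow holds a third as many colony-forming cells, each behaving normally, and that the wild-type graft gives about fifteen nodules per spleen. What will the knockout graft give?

We can start with what a nodule represents: one colony-forming cell that lodged in the spleen and grew. Fifteen nodules from 150,000 cells is one per 10,000 injected, an ordinary yield for mouse marrow. Since the knockout cells behave normally, they lodge and grow with the same efficiency, and the donor-derived count should scale with their number.

Could surviving host progenitors blur that? Their nodules would look identical and add to both groups. If the background is b, the knockout count becomes b plus a third of (15 − b), or 5 + 2b/3. We would need about three host colonies per spleen to move the answer from five to seven. After 1000 cGy in young adult C57BL/6J mice, endogenous colonies should average well below one per spleen. Even a rough allowance of half a colony only takes us to 5.3. A few irradiated, uninjected mice would document this, although some may not survive to day twelve.

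We might also wonder whether day-twelve nodules merge, making us undercount the wild type. That becomes serious on crowded spleens with a few dozen colonies. At fifteen they are generally still distinguishable, and missing one or two would shift our prediction by less than one nodule.

So we expect about five nodules per spleen from the knockout graft, a third of the wild-type count, with normal size and appearance. Most individual spleens should carry roughly two to eight, and ten mice per group should show the difference clearly.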